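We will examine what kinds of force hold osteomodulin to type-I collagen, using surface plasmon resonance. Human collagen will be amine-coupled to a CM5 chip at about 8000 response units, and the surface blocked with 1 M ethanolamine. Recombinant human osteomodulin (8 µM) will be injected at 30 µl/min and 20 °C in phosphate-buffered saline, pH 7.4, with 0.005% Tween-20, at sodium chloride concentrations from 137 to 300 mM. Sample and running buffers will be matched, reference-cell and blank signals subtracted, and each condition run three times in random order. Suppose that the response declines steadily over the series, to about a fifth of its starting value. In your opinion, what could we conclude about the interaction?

Your signal reports refractive index near the surface, so salt itself and binding to the dextran could both contribute. Matched buffers, reference subtraction and blanks deal with the bulk shift and most salt-dependent swelling of the collagen layer. Osteomodulin is acidic, so it should have little attraction to the negatively charged dextran, and any such binding would largely appear on the reference too. These residuals would need to make up most of your starting signal to explain the decline, which is unlikely.

I also considered whether salt might alter either protein's structure. However, 137 to 300 mM sodium chloride is a mild change at pH 7.4 and 20 °C, where both the collagen triple helix and a leucine-rich repeat fold should remain stable. Losing most of the binding through unfolding is implausible, and your random order separates a salt effect from progressive surface decay. If charge played little part, you would expect a roughly flat response over this range.

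You can reasonably conclude that electrostatic attraction contributes substantially to osteomodulin binding to collagen and is screened as ionic strength rises. The remaining fifth does not measure a hydrophobic share, since screening is incomplete at 300 mM and other contacts may contribute throughout. Nor does a fivefold lower response necessarily mean fivefold weaker affinity; quantifying that would take a concentration series at each salt level.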